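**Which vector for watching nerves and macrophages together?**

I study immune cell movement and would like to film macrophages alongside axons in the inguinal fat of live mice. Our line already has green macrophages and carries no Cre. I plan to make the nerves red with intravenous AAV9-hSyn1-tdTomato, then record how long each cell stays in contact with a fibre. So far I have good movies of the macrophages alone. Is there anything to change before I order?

Order AAV9-EF1α-tdTomato instead. Although hSyn1 is described as pan-neuronal, with systemic AAV9 it can miss both the tyrosine hydroxylase (TH) and CGRP axons of this depot. A macrophage resting on an unlabelled fibre would then be scored as touching nothing. Most of these nerves do contain synapsin, but that does not predict the activity of a short promoter fragment. Even in fixed tissue, an antibody against the reporter does not recover the missing axons.

EF1α reaches both classes and lights up fewer non-neuronal cells than CAG, whose signal comes mostly from adipocytes. Give 1e12 vector genomes per mouse retro-orbitally and allow four weeks. Score contacts only along stretches of axon that are clear of red cell bodies.

The evidence is qualitative and labs disagree, so test a few animals before filming. Fix their pads, stain for tdTomato, TH and CGRP, and work out what share of each class is red in bundles, along vessels and between adipocytes. Include a saline-injected mouse to show autofluorescence. If either class is absent, revisit the promoter or capsid.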